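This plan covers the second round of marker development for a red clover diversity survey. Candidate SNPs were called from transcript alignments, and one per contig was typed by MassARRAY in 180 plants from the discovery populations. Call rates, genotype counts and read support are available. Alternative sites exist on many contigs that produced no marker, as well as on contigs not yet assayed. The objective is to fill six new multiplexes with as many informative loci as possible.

Predicted SNPs on one contig often share supporting reads, so a monomorphic result tends to recur at neighbouring candidates, whereas assay failure is mostly specific to the primer sites. Combining both outcomes as "unsuccessful" would therefore either discard good contigs or promote poor ones.

We will classify tested contigs as failed, monomorphic, polymorphic or probably paralogous, the last indicated by observed heterozygosity above about 0.9. Untested and failed contigs will enter multiplex design together, with failed primer sites masked. Monomorphic contigs will be admitted only to fill remaining gaps, whatever their design scores. Within tiers, support from more than two minor-allele reads will be preferred, and we will report that this unvalidated filter biases diversity estimates toward common alleles.

Forecasts will use the first round's markers per assay for the upper tier and two-thirds of that value for the lower. Because these factors are provisional, we will estimate assay success and polymorphism among successful assays for each history, with binomial confidence intervals. Their product will determine the ranking for later orders.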